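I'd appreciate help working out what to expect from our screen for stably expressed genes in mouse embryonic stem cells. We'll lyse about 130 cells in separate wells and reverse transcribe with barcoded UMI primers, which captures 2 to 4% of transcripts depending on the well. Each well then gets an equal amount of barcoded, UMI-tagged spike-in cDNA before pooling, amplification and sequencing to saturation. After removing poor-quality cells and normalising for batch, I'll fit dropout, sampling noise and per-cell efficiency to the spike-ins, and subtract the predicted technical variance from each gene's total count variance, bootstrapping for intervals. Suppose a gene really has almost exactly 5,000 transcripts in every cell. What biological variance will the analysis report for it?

Let's follow this gene through the protocol. We start with 5,000 transcripts and capture 2 to 4%, so wells average between 100 and 200 UMIs, or about 150 overall. Random capture contributes a variance of about 145. If efficiencies are spread evenly across that range, their standard deviation is about 0.58 percentage points, or 29 counts, adding a variance of roughly 830. Our total is therefore near 980, all of it technical.

Now we ask what the spike-ins can see. They enter as already barcoded cDNA, so they skip lysis and reverse transcription, where the efficiency differences arise. They report only pipetting and downstream losses, and saturated UMI sequencing makes those losses small. Our fitted efficiencies will look nearly identical across wells.

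Could we also be missing dropout or low-count noise? At 100 or more expected UMIs, dropout is negligible, and a Poisson sampling term would remove about the right amount, 150. The missing efficiency term is over five times larger. Batch normalisation removes only its between-batch portion, and bootstrapping just puts an interval around the biased estimate.

So we should expect a reported biological variance of roughly 800 counts squared, a CV near 20%, with an interval excluding zero, although the truth is essentially zero. Efficiencies clustered nearer 3% would reduce that figure, but our stable gene would still look variable. To fix this, we should add RNA spike-ins to the lysis buffer so that they undergo reverse transcription. For existing data, we can estimate per-cell factors from endogenous counts, accepting that this also removes real differences in total RNA and measures stability of relative expression.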